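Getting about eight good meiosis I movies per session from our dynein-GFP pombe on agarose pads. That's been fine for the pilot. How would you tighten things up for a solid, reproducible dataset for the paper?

Eight good movies per session is a workable yield, so I'd put the effort into independent repeats and consistent selection. Aim for three to five sessions per condition from separate cultures, giving roughly 25 to 40 cells, and use the pilot's day-to-day variation to check that this can detect the effect you care about.

1. Standardize the mating. Start from freshly revived stocks, and fix the culture density, medium and time before mounting, since these affect meiotic timing.
2. Make the pads identically. Use 2% agarose in nitrogen-free EMM, cast with spacers and sealed with VALAP. Hold at 25°C, measured near the sample, and allow 15 to 20 minutes for settling.
3. Lock the acquisition settings. Keep the pilot's exposure, interval and z spacing if they resolve your measurement, and record illumination power each session. Image controls on the same day, alternating the order.
4. Test for light damage. Compare division timing at your usual dose and half of it, and sporulation against unimaged fields. Reduce the dose if either differs.
5. Validate the tag. Compare horsetail movement, four-spore asci and spore viability with an untagged strain. Tagged spindle motors can be partly defective in meiosis I despite normal growth, mitosis and spore counts, since abnormal spindles often still finish dividing. Dynein may differ, so film about 20 zygotes each with tagged and untagged dynein, using mCherry-Atb2 and identical pads. Compare spindle length, phase duration and visible defects in assembly, metaphase and anaphase. Measure in phases that match, and confirm results from any others with another tag.
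6. Write down inclusion rules now. Choose zygotes before seeing their outcome and log every exclusion, because picking good movies can favor bright, well-behaved cells.
7. Fix the analysis using the pilot. Define time zero and one primary measurement, then score the new movies blind. Plot cells colored by session, and run statistics on session means or use a mixed model.

If staging is ambiguous, add a red spindle pole marker such as Sid4-mCherry before collecting the final set. For more cells, try multiposition imaging with hardware autofocus, choosing zygotes whose horsetail movement is slowing. Microfluidics is worthwhile mainly if you need drug addition or the pads keep drying out.

Take one session all the way to a draft figure first, which will expose missing controls while they're still cheap to add.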